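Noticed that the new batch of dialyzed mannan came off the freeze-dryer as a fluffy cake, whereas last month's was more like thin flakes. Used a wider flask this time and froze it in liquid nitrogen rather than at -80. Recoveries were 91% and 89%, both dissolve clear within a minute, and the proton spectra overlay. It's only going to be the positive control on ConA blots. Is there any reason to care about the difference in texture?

No, the texture doesn't matter here, and you can use the new batch just as you did the old one.

Freezing and fill depth largely determine how a freeze-dried polysaccharide looks. Liquid nitrogen makes many small ice crystals, which leave a fine, fluffy network when they sublime. Slower freezing at -80 grows larger crystals that push the mannan into sheets, giving flakes. The wider flask also changes the layer thickness and drying rate.

Your checks cover what counts. The recoveries are effectively identical, both batches dissolve readily, and the spectra give no sign of a chemical change. ConA will see the same mannan once it's in solution, so load your usual amount.

Fluffy material is prone to static and can pick up moisture quickly, so store it tightly capped with desiccant and let it reach room temperature before opening. If it's awkward to weigh, make a 1 mg/mL stock in water and freeze small aliquots at -20.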